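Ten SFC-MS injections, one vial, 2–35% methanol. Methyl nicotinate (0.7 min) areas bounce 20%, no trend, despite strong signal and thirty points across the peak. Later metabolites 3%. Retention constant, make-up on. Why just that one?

Most likely it reaches the source while the spray is unstable. At 0.7 minutes the mobile phase is still about 2% methanol, and the spray can pulse as the CO2 expands and cools, even with make-up on and retention constant. Later peaks get plenty of methanol, and their 3% largely clears the injector.

Start a few points below the methanol level your first metabolite needs, allowing for gradient delay, say 10% if it needs 14%. The benefit varies between systems, so compare six injections at each start. Check that resolution holds and methyl nicotinate stays clear of the front, and try 5% if not. If it still scatters, prime the make-up pump, confirm its delivery, then raise the flow, say from 0.2 to 0.4 mL/min. An inline UV detector near 260 nm gives the quickest distinction, since steady UV areas put the problem in the interface or source.

The next candidate is variable suppression from the injection solvent or unretained material. Halve the injection volume and use acetonitrile as diluent if solubility allows. To separate these causes, infuse methyl nicotinate through the make-up: a noisy signal at 2% that settles at 15% indicates the spray, while a dip near 0.7 minutes after injecting blank matrix indicates suppression. Also overlay the back-pressure traces, and add a minute of equilibration if they differ early on.

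If it persists, use a more retentive column or a co-eluting labelled standard. If methyl nicotinate is itself the internal standard, choose one that elutes among the metabolites. Meanwhile, don't normalise the later metabolites to this peak, as they would inherit its scatter.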